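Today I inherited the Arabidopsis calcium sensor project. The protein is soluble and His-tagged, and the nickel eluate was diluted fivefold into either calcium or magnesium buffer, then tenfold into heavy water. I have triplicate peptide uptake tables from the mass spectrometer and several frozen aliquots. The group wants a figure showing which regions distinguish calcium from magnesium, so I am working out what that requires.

I see no buffer exchange in the protocol. Elution used 300 mM imidazole, so the protein equilibrated in 60 mM and was labeled in 6 mM. I am tempted to ignore this because both arms match, but that assumes the calcium and magnesium forms respond identically. If only one responds, the effect lands in my figure, however tight the triplicates are. The precedent is just one membrane transporter, so I need a direct test.

I will dialyze aliquots into each metal buffer and check that the protein still binds its target peptide in calcium. Then I will split each preparation, restoring 60 mM imidazole to one half for equilibration and 6 mM for labeling, with pH matched.

For each peptide and time, I will calculate calcium-minus-magnesium uptake with and without imidazole. The gap between those differences is the bias, which I will judge against replicate error. Anything that disappears on dialysis and returns on add-back depends on imidazole. Meanwhile, my caption will give the residual concentrations and leave the cause open.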